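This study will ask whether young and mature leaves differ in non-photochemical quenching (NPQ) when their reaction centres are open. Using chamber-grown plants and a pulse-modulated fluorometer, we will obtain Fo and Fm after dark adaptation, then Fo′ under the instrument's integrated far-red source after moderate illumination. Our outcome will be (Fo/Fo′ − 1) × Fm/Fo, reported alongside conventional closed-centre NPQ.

Fluorescence readings arise in proportion to the measuring light, which integrated far-red can slightly intensify, raising Fo′ and depressing our outcome. We will first toggle far-red over an inert fluorescent standard and a blank. If both stay level, readings stand. If either shifts, we will try subtracting the blank offset and dividing far-red readings by the standard's remaining on/off ratio. Matching closed-centre NPQ is not the target, since corrected open-centre NPQ is about a third lower in wild-type Arabidopsis. If a second, brighter standard loses its step, we will proceed; otherwise, we will postpone leaf measurements.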